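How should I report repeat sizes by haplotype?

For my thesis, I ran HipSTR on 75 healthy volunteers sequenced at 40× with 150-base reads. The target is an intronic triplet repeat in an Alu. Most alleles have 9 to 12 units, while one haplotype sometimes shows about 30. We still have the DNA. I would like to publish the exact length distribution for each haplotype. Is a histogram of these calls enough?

Remeasure all 75 with deep long-read amplicons before plotting. That "sometimes" may reflect missed alleles. HipSTR often reports only the short allele at this kind of repeat, producing convincing homozygotes. Although 30 triplets fit inside a read, few reads cover them plus adequate flanks.

Switching to ExpansionHunter will not settle it. Either program can conflict with amplicons in over half of longer-allele carriers, and their errors need not share a direction. The evidence comes from a narrow base, so your amplicons will also show how much this affects your locus.

Keep your short-read SNP haplotypes. Run long-range PCR from unique sequence outside the Alu, check the products on a gel, and obtain about 3,000 repeat-spanning nanopore reads per volunteer. Call them with TRGT using identical boundaries. Look at individual reads whenever the genotype contradicts the bands or haplotype, since PCR can lose long alleles too.

Basecalling can shift counts by whole units however deeply you sequence. Stick to one model, and verify a subset by capillary electrophoresis before writing "exact" in your thesis.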